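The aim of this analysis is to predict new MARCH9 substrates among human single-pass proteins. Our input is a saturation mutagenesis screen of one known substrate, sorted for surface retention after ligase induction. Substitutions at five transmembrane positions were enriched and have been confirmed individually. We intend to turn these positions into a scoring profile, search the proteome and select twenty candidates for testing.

Resistance can arise either because a needed side chain was lost or because the new one interferes. Individual confirmation does not separate these causes, so our profile could describe a motif that does not exist. The search will therefore wait for one experiment.

We will substitute an equally long polyvaline stretch for the entire hydrophobic segment, preserving its boundary anchors, juxtamembrane regions and cytoplasmic lysines. Provided surface expression is comparable, we will calculate susceptibility as 1 − (log P − log B)/(log M − log B). P, M and B denote geometric mean staining with ligase, without ligase and in substrate-negative cells. Wild type and a resistant tail truncation will be the references.

If susceptibility persists, we will drop the profile, check native valines with polyleucine and scan both flanks. If it is lost, particularly while another ligase still acts, we will build the profile from positions that reject nearly all nonpolar and weakly polar substitutions, checking them by add-back. If the construct fails to assemble or reach the surface, the requirement will remain unresolved.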